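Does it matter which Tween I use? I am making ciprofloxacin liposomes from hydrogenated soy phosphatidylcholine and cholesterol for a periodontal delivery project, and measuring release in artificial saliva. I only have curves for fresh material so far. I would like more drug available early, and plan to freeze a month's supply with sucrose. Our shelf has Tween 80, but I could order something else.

Behavior in a liquid sample does not predict behavior after thawing. Tween 80 (polysorbate 80) agglomerates these liposomes on freezing even with sucrose, whereas Tween 20 and Brij 30 are compatible. Order Tween 20.

It will give you early drug, mostly as an immediate burst. Expect the rest to emerge about half as quickly as in your fresh curves, since freezing crystallizes it inside the vesicles.

Try 0.05%, 0.1%, and 0.2%, with drug at 12.5 mg/mL and sucrose at 90 mg/mL, about four times the lipid weight. Let the mixtures stand thirty minutes before freezing 1 mL aliquots in liquid nitrogen. Thaw on the bench, vortex, and discard any that sediment or turn cloudier over half an hour.

Measure promptly, and pick your concentration by the post-thaw percent free drug, R0. Judge speed separately using the thirty-minute value: 100 × (R30 − R0)/(100 − R0). This guidance has little replication and comes from serum, so run unfrozen and surfactant-free frozen controls in your saliva medium.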